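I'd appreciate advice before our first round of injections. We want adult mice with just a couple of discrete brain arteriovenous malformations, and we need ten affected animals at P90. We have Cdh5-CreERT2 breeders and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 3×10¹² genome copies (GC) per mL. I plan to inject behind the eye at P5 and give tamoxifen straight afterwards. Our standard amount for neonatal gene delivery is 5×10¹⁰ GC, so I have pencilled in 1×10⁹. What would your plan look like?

I would use about 3×10⁷ GC per pup. Your pencilled dose is likely to give almost 60 malformations per brain and early losses, while your standard one could kill pups before weaning. Gene-delivery doses are a poor reference because you need only a couple of initiating events per brain. Set the dose by multiplying your desired mean count by roughly 1.6×10⁷ GC.

Dilute the stock 1:100 and then 1:10 in PBS containing 0.001% Pluronic F-68. Deliver 10 µL retro-orbitally under anaesthesia, followed immediately by 100 µg subcutaneous tamoxifen in corn oil. Keep to P5, as these figures depend on that schedule.

The supporting data are limited and titres vary, so begin with small groups at 1×10⁷, 3×10⁷ and 1×10⁸ GC. Record survival to P90 and search entire brains, since lesions can be under half a millimetre wide. Choose the dose that comes closest to two.

For ten affected adults, enrol at least 15 Cre-positive pups plus spares, provisionally assuming that 80% survive and 85% develop a lesion.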